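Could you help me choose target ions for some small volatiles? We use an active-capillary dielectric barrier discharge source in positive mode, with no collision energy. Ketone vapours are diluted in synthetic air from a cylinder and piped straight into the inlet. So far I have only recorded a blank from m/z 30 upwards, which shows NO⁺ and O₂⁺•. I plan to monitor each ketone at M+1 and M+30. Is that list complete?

Both targets may be nearly empty. Despite the NO⁺, very dry air can still ionise mainly by proton transfer, from m/z 29, probably N₂H⁺. Subtracting the proton affinity of nitrogen (494 kJ/mol) from a small ketone's (810–840) gives roughly 320–350 kJ/mol, enough to fragment it almost completely.

Rescan the blank from m/z 10. If 29 dominates, expect spectra resembling collision-induced dissociation of MH⁺, even without collision energy. To use M+1, bubble about three quarters of the flow through pure water and wait at least eight minutes. Evidence covers few compounds, so check each standard.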